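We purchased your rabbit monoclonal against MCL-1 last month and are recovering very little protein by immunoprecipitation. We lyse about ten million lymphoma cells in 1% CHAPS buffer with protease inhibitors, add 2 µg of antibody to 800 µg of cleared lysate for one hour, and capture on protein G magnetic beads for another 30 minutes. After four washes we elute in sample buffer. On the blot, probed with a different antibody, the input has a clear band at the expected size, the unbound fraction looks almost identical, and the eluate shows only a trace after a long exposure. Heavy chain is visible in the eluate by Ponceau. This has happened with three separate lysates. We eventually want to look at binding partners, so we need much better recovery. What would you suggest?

The unchanged unbound fraction shows that MCL-1 isn't being captured, so gentler washes or harsher elution are unlikely to help. The heavy chain indicates that antibody reaches the beads, which leaves three main possibilities.

The likeliest is that the antibody binds native MCL-1 weakly or slowly. Check that the datasheet lists immunoprecipitation, since a good western antibody may recognize only unfolded protein. Try 5 µg with 500 µg of lysate at about 2 mg/mL overnight at 4°C, then capture for one to two hours with enough beads for that amount, typically 25 to 50 µL.

Next, the epitope may be covered by a binding partner, as CHAPS preserves many BCL-2 family complexes. That would call for an antibody against another region. Finally, the antibody may simply be limiting, which the higher ratio above addresses.

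To separate these, split one harvest three ways and use the improved conditions for each. Lyse one portion in CHAPS and one in 1% Triton X-100. Heat the third in 1% SDS at 95°C for five minutes, shear the DNA, and dilute tenfold in Triton buffer. Recovery in CHAPS means time or amount was the problem. Recovery in Triton but not CHAPS suggests masking, while recovery only after denaturation means the epitope is inaccessible in the native protein or its complexes. Return to CHAPS for partner studies, because Triton can alter BAX and BAK interactions.

Include a rabbit IgG control and load equal proportions of input and unbound material, so you can judge depletion. MCL-1 runs just below heavy chain, so a conformation-specific or light-chain-specific secondary will help as you add more antibody. Keep an input aliquot at 4°C overnight to check for degradation.

If CHAPS recovery stays poor, switch to a clone validated for co-immunoprecipitation, or pull down a partner such as BIM and blot for MCL-1. Please also send us the lot number and blots so we can look into the antibody's performance.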